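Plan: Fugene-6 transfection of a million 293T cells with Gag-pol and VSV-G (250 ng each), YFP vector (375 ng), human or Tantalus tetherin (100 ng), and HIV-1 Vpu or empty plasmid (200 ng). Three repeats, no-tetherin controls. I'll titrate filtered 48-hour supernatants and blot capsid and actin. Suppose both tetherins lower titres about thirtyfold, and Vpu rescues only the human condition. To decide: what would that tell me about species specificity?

If your conclusion turned out to be wrong despite good controls, the likeliest blind spot would be the amount of tetherin. Equal plasmid masses need not give equal protein, and neither capsid nor actin blots report it. A large excess of Tantalus tetherin could overwhelm Vpu and look like resistance.

Your titres already speak to that, though. Without Vpu, both proteins restrict about thirtyfold, so their functional doses are similar. Restriction normally deepens with tetherin dose, and enough extra monkey protein to abolish rescue should show up as stronger inhibition. To hide, it would have to be both much more abundant and correspondingly weaker per molecule, or both titres would have to sit at a floor. A thirtyfold drop usually leaves a VSV-G vector well within its measurable range. Modest saturation would also tend to leave partial rescue. I therefore think this explanation is unlikely, particularly as Vpu recognises tetherin through its transmembrane domain, which differs between humans and Old World monkeys.

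The other possibility is that titres reflect altered virus production instead of release. Your no-tetherin controls show whether Vpu raises titre by itself, and the blots cover the rest: similar cellular Gag, with supernatant capsid tracking titre, would place the effect at release. Rescue of the human condition also shows that your Vpu is functional.

I would read the result as species-specific antagonism. Both tetherins restrict HIV-1 particle release, but this HIV-1 Vpu counteracts the human protein and not the Tantalus one under matched conditions. The specificity lies in sensitivity to Vpu, while the ability to restrict is shared. That conclusion applies to the Vpu allele you tested and does not itself identify the responsible residues, for which transmembrane swaps would be the natural next step.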